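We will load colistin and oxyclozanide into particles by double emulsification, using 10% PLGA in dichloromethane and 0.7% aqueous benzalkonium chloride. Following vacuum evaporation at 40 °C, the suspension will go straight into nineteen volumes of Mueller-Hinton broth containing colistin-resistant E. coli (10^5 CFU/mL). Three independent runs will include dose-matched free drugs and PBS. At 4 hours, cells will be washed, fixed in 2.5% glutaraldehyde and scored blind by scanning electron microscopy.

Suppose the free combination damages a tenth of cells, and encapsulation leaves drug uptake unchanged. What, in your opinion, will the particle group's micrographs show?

Consider what a bacterium meets when your suspension arrives. Evaporation removes dichloromethane but leaves benzalkonium chloride, and the particles are never washed. A twentyfold dilution of 0.7% gives roughly 350 µg/mL, depending on phase volumes and water loss. Inhibitory concentrations for E. coli are typically a few tens of µg/mL.

Within minutes, this cationic surfactant binds the cell surface, disrupts the outer membrane and enters the inner one. The cell loses its membrane potential and leaks, and colistin resistance offers little protection at this dose. PLGA and broth components will bind some surfactant, but they would need to remove roughly 90% or more to spare the cells, and the coated particles can themselves attack membranes. Most cells will therefore spend nearly all four hours dead or dying, and the wash comes too late. Cells given free drugs or PBS never meet the surfactant.

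Recovery is also a concern. The PBS cells multiply for four hours, whereas the particle group stops near 10^5 per mL and loses fragile cells during washing. You may find very few bacteria among the polymer.

I expect most or nearly all recognisable cells in the particle group to be damaged, far above a tenth, with wrinkled, blebbed or collapsed envelopes and surrounding debris, although some dead cells may look intact. This would resemble improved delivery even with uptake unchanged, but the cause would be benzalkonium chloride. Wash the particles and measure residual surfactant, or switch to polyvinyl alcohol. Then include identically processed blank particles, blanks plus free drugs, and a matched surfactant control, with viable counts alongside the microscopy. With the current recipe, blank particles should look about as destructive as loaded ones.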